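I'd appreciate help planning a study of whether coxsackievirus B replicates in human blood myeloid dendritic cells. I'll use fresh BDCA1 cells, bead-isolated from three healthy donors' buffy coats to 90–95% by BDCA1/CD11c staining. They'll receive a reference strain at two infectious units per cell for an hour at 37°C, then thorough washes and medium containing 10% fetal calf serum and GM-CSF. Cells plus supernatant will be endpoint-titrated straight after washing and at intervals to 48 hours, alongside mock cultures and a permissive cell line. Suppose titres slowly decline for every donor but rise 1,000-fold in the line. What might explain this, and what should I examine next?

The 1,000-fold rise in the line shows that the inoculum and titration work. Because you harvest cells with their supernatant, progeny retained inside cells would also count once released by the usual freeze-thaw. A slow decline is what residual inoculum does as it loses infectivity at 37°C.

The 5–10% of other leukocytes would deserve thought if you saw a small rise and had to decide which cells produced it. Here there is no rise to attribute. At two infectious units per cell, roughly 85% of cells would nominally receive virus, so permissive dendritic cells should have given an obvious increase well within 48 hours.

The block could be at entry or after it. Coxsackie B viruses need the coxsackievirus and adenovirus receptor, CAR, to uncoat, and scarce surface CAR is the simplest explanation. Alternatively, virus may enter and be stopped by intrinsic or interferon-induced defences, or the cells may die before making progeny.

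The result would mean that these dendritic cells do not support detectable productive replication of this strain under your conditions. I would first stain for CAR and the attachment factor DAF alongside the permissive line, and measure virus binding and uptake. Then follow viral RNA, double-stranded RNA staining, interferon-stimulated genes and viability against the mocks. Little CAR and no RNA amplification would point to failed entry, whereas early amplification that stalls would point to restriction inside the cell.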